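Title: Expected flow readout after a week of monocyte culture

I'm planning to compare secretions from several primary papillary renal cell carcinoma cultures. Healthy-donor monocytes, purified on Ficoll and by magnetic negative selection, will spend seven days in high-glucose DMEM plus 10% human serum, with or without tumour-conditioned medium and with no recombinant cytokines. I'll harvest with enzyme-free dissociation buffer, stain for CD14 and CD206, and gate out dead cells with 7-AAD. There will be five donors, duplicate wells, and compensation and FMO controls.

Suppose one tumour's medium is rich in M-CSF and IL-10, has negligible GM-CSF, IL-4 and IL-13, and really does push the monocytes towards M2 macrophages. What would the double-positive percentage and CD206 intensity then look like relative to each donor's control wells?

Monocytes kept for a week in human serum mature into macrophages even without added cytokines, helped by the M-CSF present in serum and produced by the cells themselves. Fresh monocytes have little CD206, but they acquire it during this maturation, so your controls will already contain double-positive cells, in proportions that vary considerably between donors. Additional M-CSF supports survival and differentiation, while IL-10 favours a CD14-high, CD163-high, CD206-positive state resembling M2c.

Monocyte-derived dendritic cells also carry CD206, so could they inflate the count? Generating them normally takes GM-CSF together with IL-4 or IL-13, all of which are negligible in this medium. IL-10 also opposes their differentiation, and they largely lose CD14, which would put them outside your gate. They will not materially affect the comparison.

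You should therefore see a higher percentage of live CD14-positive, CD206-positive cells with the conditioned medium than in the same donor's controls, along with higher CD206 median fluorescence and maintained or brighter CD14. The CD206 shift will probably be moderate, smaller than IL-4 would give. Where a donor's control cells are already mostly positive, the percentage has little room to rise, and intensity will show the effect better.

Set the gates with your FMOs, average the duplicates, and analyse the five donors as pairs, reporting both the change in percentage and the fold change in median CD206 intensity.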